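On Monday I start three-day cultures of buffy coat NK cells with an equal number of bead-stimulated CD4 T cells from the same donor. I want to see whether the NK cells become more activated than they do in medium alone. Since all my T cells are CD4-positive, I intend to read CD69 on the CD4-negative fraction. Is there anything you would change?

Yes, stain the purified NK cells with CFSE on Monday, before combining them. By Thursday, much of the NK population could be CD4-dim and fall outside your gate. Switching to CD3 exclusion won't help, because a sizeable minority can acquire CD3. Either choice probably removes cells that touched T cells.

Read CD69 on all live, dye-positive singlets in both conditions, verifying CD56 and checking that the dye remains distinct from background. The effect on CD69 is unproven, so compare your result with and without the CD4 cut.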